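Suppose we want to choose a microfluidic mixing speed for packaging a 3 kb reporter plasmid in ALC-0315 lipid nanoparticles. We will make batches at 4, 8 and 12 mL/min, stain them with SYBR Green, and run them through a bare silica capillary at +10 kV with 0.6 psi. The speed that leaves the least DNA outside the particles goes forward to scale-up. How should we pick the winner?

Notice that the cargo is plasmid and the voltage is positive. Here free plasmid travels with the main particle peak, so a poor batch can look fully encapsulated. Suppress electroosmotic flow with a dynamic neutral coating and use −10 kV with 0.6 psi, which brings free DNA out first. Both behaviours are known only qualitatively, for one plasmid, so check that known spikes enlarge a separate early peak by the expected amounts. Raw area shares mislead because packaging changes fluorescence. Once the spikes pass, calibrate intact and fully disrupted aliquots against matrix-matched standards, and only then rank your speeds.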